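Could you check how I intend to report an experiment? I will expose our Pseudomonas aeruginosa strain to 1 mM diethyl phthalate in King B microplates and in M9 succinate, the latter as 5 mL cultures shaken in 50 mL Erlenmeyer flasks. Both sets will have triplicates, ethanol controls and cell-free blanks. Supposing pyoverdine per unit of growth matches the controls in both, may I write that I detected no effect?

Some plasticizers that seem inert in King B wells reduce pyoverdine substantially in M9 succinate flasks, in at least one P. aeruginosa strain. That makes a negative resting on plates alone premature. Your design already includes the appropriate follow-up, with the full dose in M9 succinate and shaken flasks at one-tenth capacity. Several plasticizers give no significant reduction there either, so such an outcome would be believable. Run the experiment as planned, and if both sets match their controls, report no detectable effect at 1 mM, naming the strain, media and vessels.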